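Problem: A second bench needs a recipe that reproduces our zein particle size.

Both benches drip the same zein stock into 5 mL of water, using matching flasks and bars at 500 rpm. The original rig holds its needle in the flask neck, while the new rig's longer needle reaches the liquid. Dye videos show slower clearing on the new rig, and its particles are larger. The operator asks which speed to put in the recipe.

Match the original needle-to-surface distance before changing speed. At this scale, falling a few centimetres can make drops mix around five to eight times faster, whereas doubling rpm gives around three to five. Weak stirring can erase that advantage, so time dye mixing at three clamped heights crossed with three speeds, with at least four repeats each, and compare differences with the scatter. These factors come from one geometry and need checking in yours. Confirm size, polydispersity and yield, since harder stirring can cost product, then write both height and speed into the recipe.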